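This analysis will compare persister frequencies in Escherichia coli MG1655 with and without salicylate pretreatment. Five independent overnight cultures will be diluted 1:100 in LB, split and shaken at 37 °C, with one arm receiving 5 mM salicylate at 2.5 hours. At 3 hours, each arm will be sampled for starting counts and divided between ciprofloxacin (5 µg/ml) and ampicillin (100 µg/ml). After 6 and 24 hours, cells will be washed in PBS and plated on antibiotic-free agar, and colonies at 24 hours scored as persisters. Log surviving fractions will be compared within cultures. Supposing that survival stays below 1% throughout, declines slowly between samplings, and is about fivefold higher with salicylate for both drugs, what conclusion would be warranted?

The persister assay was developed on antibiotic-susceptible broth cultures. It relies on the drug killing ordinary cells and on resistant mutants being too rare to contribute to the surviving tail. The question is whether MG1655 meets those conditions here.

Resistant mutants would need to make up much of the surviving population to explain a fivefold difference. Ciprofloxacin at 5 µg/ml is far beyond what a single mutation allows this strain to withstand, and spontaneous resistance to 100 µg/ml ampicillin is also very unlikely. Mutants able to grow would drive counts upward between 6 and 24 hours, whereas these counts fall. Split cultures also share any pre-existing mutants, and the effect appears with two unrelated drugs.

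Salicylate can induce reversible resistance through increased efflux and reduced porin expression. However, this typically shifts the MIC only a few fold, leaving both doses lethal, consistent with over 99% killing in both arms.

The warranted conclusion is that salicylate raises the persister frequency about fivefold under these conditions, for both antibiotics. Extensive killing followed by a slowly declining tail supports that reading. It applies to salicylate added beforehand and left in during treatment, and does not identify the mechanism.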